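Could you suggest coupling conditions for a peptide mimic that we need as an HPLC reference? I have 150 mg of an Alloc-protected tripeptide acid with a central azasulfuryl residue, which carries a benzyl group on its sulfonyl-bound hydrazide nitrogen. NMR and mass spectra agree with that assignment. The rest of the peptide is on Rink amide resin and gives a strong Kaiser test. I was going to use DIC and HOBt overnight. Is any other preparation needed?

Your plan is suitable as it stands. Azasulfuryl tripeptide acids cause trouble when they are activated with hydrogen on the sulfonyl-bound hydrazide nitrogen. They can then cyclize or pass only their first residue to the resin, which is why azasulfurylglycine needs temporary Fmoc protection there. Your benzyl group already occupies that position, and such fragments couple directly.

Swell the resin in DMF, add 1.25 equivalents each of your acid, DIC and HOBt, and shake for 18 hours at room temperature. Wash, test for remaining amine, and cleave a few beads for the customary LC-MS identity check. Cap any leftover amines with acetic anhydride.

If the chain needs extending, take off Alloc with 0.2 equivalents of Pd(PPh3)4 and 7 equivalents of dimethylbarbituric acid in 3:2 dichloromethane/DMF, using two treatments of 2 hours. Follow with a 0.5% sodium diethyldithiocarbamate wash, because the next coupling depends on clearing the palladium. Your side chain is already installed, so you can then finish, cleave and purify the reference in the ordinary way.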